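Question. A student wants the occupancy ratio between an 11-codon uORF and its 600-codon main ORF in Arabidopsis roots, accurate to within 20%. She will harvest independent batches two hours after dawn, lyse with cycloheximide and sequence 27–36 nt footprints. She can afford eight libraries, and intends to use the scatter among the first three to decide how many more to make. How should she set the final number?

Model answer. Daily rhythms in translation should add little scatter, as the harvest hour is fixed.

However, she is using agreement to judge accuracy when every replicate passes through the same selective step. Repetition shrinks random error and leaves a shared omission untouched.

The omission here is footprints of about 21–25 nt, ascribed to vacant A-sites and found even with cycloheximide. They can be enriched at starts, early codons and stops, which account for all of her uORF but about 4% of the main ORF. Three closely agreeing libraries could persuade her to stop with a narrow interval around too low a value.

Her cut probably underestimates the ratio, but whether by anything near 20% is unknown. The positional evidence comes mainly from one lab, with mixed results from others, so the first three libraries should test it. She should make them from about 20–38 nt, confirm that short reads are periodic, and find the long-footprint fraction on each ORF. Leaving ribosome pairs aside, the corrected ratio is the long-only ratio × (long fraction on the main ORF ÷ long fraction on the uORF). She should choose the replicate number from the scatter of those corrected ratios, and keep the wider window throughout.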